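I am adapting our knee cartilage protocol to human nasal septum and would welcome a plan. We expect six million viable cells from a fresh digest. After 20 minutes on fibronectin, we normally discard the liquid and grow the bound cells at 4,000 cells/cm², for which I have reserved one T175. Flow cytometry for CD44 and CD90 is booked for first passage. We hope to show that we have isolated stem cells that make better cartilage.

The detail that matters is your move from knee to septum. Roughly a tenth of articular cells attach in 20 minutes, but about half of fresh septal cells can. You could need five or six flasks, and the bound cells cannot be assumed to be mostly progenitors.

1. Resize the culture. Six million × 0.55 gives 3.3 million attached cells, and a planning range of 35–70% gives 2.1–4.2 million. At 4,000 cells/cm², the central estimate needs 825 cm² and the upper one needs 1,050 cm². Order six T175 flasks, plus vessels for controls.
2. Hold back some unsorted digest, and keep the liquid you normally discard. These supply your two comparison cultures.
3. Determine the real yield as cells loaded minus cells recovered in the liquid and washes. Lost cells inflate this number, so also count attached cells in several microscope fields.
4. Add a flow session before culture. CD44 and CD90 can climb from a minority of cells to the great majority by first passage, with or without selection. Your booked session alone would therefore say nothing about enrichment.
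5. Follow growth in all three populations, expecting little difference. At a matched passage, differentiate each towards bone, fat and cartilage. Attached and unsorted cells can form all three lineages, while the ability of unattached cells is disputed.
6. Culture each population in alginate for 21 days, then measure glycosaminoglycan and stain the matrix. Measure type I and type II collagen as well, because expression findings conflict. Higher aggrecan RNA in monolayer need not mean more matrix.

Bound cells have so far shown no matrix advantage over unsorted ones. Use unsorted digest if cartilage is the goal, or add low-density cloning and test sustained proliferation if you need progenitors.

This guidance rests on few donors, so a modest benefit remains possible, and experience elsewhere is mixed. Recalibrate on your first digests and repeat the comparison across several donors.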